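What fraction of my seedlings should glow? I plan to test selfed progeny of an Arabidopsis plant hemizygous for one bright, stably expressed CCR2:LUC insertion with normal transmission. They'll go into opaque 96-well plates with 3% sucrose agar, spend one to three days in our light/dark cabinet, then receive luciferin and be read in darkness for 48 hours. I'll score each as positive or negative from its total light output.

Best answer: Light leaking between wells is the usual concern, but your opaque plates take care of that for a bright-versus-dark call.

The unequal wait also catches the eye, since living samples can retain effects of their holding conditions throughout a standardized test. Extra light/dark cycles in wells do damp Arabidopsis rhythms, make more traces unfittable and postpone peaks by about an hour per cycle. That may well happen to yours.

To mislead you, though, it needs a conclusion that rests on the timing or strength of the oscillation. You are adding up two days of light. A carrier with a late or flattened rhythm still glows, and a seedling without luciferase cannot acquire it by waiting. Keep your schedule, and expect about three quarters to be positive.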